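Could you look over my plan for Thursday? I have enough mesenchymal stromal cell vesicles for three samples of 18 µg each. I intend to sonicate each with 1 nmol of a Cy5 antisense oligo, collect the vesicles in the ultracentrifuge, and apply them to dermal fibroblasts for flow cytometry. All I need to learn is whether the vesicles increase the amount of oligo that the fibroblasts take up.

Drop the collection step. Re-pelleting just 18 µg may leave almost no vesicle-bound Cy5, making a useful carrier appear dead. Load in 20 µL of Opti-MEM and transfer everything to the fibroblasts, bringing each well to 250 µL. Alongside, treat wells with the full 1 nmol in vesicle-free Opti-MEM, because most of your oligo probably stays unloaded. Wash the cells at four hours and calculate Cy5 with vesicles minus Cy5 without them. The warning rests on little data, but spin only once a before-and-after capture bead check shows that your signal survives.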